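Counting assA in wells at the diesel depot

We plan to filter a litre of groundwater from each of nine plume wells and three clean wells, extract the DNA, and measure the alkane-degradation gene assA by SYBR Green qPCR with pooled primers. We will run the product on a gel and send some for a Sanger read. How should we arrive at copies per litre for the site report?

The dye reports all double-stranded DNA, whether or not it is assA. This assay can give a correct band and matching read even though most sequence clusters from its reamplified product cannot be confirmed as target. Clusters differ in abundance, so you need the share of molecules.

1. Clone the original qPCR product from one high-count well and one clean well. Use no further PCR, which can shift proportions.
2. Sanger-sequence about 20 clones from each, because a bulk read hides individually rare sequences.
3. Search them as DNA and protein against a general database. Read the annotations, since a strong match may be another gene.
4. Calculate the target, clearly unrelated and unmatched shares. Treat clean wells only as a baseline, as they may hold real assA.
5. Keep the count if most clones are target and the gel has no extra bands. If many are unrelated, it is probably inflated, so try redesigning the primers and recheck specificity and coverage.

Until the product passes, report "apparent copies per litre, possibly inflated", and never call them conservative.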